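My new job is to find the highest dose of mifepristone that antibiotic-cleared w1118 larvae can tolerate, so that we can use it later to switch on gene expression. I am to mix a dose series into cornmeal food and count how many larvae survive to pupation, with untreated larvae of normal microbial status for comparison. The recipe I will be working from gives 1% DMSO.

I need deaths in this series to reflect the drug, and a recipe meant for ordinary larvae can't assure me of that. Young germ-free Oregon-R adults die on sucrose with 2.5% DMSO, a level their conventional counterparts withstand. My case differs in stage, strain, diet, concentration and how the microbes are removed, so the effect isn't established here. Still, any solvent deaths would make me set the drug limit too low.

My starting design will therefore be 0.25% for cleared and conventional larvae alike. A 200 µM dose would need an 80 mM stock, added at 250 µL per 100 mL of food.

First I'll rear both kinds of larvae to pupation on 0%, 0.25% and 1% DMSO, using three vials each, or 18 in total. Both must do well without solvent. If 1% matches 0% in both, the old recipe can stay. Otherwise I'll use a lower level that the more sensitive group tolerates, retain both controls, and read each dose against its own group's vehicle vials.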